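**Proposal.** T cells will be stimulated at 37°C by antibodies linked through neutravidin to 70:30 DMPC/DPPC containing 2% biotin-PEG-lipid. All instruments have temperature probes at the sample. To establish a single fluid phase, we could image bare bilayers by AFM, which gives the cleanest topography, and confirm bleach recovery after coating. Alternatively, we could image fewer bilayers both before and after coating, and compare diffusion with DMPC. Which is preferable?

**Review.** An unnoticed cold stage is the obvious concern, but the probes cover that. More important, the first option simplifies the specimen to get a better measurement, although it lies barely above its melting range. Under such marginal conditions, the component left out may be the one that decides the structure.

Omitting neutravidin does exactly this. The bare mixture looks smooth, but coupling brings out nanodomains, probably gel. Anchors move around them, so fluorescence remains uniform and recovery complete. Both checks would pass, and you would wrongly describe the cells as responding to a single phase.

Take the second option. Use 3 µm fields at 37°C, with an hour's coupling at experimental loading between scans. Match the DMPC reference for support, anchors and protein, and expect your mixture to be roughly 15% slower. Scan the coated reference too, which should lack the features if they are gel and not protein clusters. If one phase is essential, increase DMPC until you are well onto the diffusion plateau.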